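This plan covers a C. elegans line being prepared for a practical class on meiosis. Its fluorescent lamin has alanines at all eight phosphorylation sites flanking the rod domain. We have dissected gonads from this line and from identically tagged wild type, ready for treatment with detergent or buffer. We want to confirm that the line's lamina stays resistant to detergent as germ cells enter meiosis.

Standard extraction will answer this. It can mislead when a partial mutant retains enough phosphorylation to wash out normally, but this line lacks all eight sites.

We will apply 0.5% Triton X-100 in PBS for five minutes, fix in 2% formaldehyde for ten, wash, and image within a day alongside buffer controls. We will compare meiotic rim intensity, as a percentage of each gonad's mitotic value, with gonads as replicates. The line passes if it retains signal where wild type loses it, provided wild type recovers resistance by mid-pachytene.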